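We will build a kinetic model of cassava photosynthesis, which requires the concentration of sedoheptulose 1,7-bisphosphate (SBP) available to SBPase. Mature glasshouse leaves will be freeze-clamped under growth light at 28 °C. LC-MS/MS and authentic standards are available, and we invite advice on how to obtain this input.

Most reviewers would worry about metabolites changing during harvest, but clamping in the light deals with that. My concern is that the model wants one working pool, while an extract combines everything in the tissue. Any other contributor to the signal gets credited to that pool. Gut physiologists likewise overestimate diffusion between cells when they assign it all phosphate absorption, including what carriers transport.

In cassava, roughly half the apparent SBP takes up no label from ¹³CO₂. It may be an inactive pool or an indistinguishable compound, and standards expose neither. Your model would receive about twice the appropriate concentration.

Please supply ¹³CO₂ at ambient concentration under growth conditions, sampling from ten seconds to sixty minutes. Correct for natural abundance and confirm that neighbouring intermediates label well. Then multiply total SBP by one minus its wholly unlabelled fraction at the plateau. This assumes that the working pool turns over completely and the remainder stays unlabelled, so run the model with both the total and corrected values.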